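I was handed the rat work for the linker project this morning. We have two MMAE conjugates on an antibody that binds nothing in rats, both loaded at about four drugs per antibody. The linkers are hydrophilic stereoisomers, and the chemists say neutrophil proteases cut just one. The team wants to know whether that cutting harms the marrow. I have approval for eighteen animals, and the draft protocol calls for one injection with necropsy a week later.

What would a clean result from that draft tell me? Very little. Acute marrow injury seems to follow hydrophobicity, and both linkers are hydrophilic. Any harm from cleavage probably needs repeated exposure to show, so I could wrongly clear the cleavable linker. I need four weekly doses and a late endpoint.

First I'll verify the match in loading, hydrophobicity and antibody exposure. For nonspecific binding, I'll incubate fluorescently labeled conjugates in plasma for 96 hours at 37 °C and compare high-molecular-weight species by size-exclusion chromatography.

Once the protocol is amended, I'll put six rats on vehicle and six on each conjugate, at 10 mg/kg intravenously on days 1, 8, 15 and 22. Three per group would leave little margin. I can do without interim necropsies, but all four injections stay.

I'll count neutrophils and reticulocytes before dosing on days 8 and 22, then on day 29. A day 5 bleed would catch a passing dip. I'll specify now that the late comparison between conjugates is primary. At necropsy on day 29, I'll take sternum and femur for myeloid and erythroid grading. I'd also like unconjugated MMAE measured. Higher levels with the cleavable linker would be an expected result of cleavage and wouldn't mean my matching had failed.

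If day 8 shows nothing, I keep dosing at the same level. If it shows a big gap, I recheck binding and clearance. If both conjugates badly deplete the marrow, I lower the dose. Counts that start together and later drop with the cleavable linker, backed by histology, would support cumulative cleavage injury.

The basis for this schedule is thin, so my own early and late samples will have to confirm the pattern. I won't claim to know which protease acts, where it acts, or whether this extends to other payloads or target-mediated toxicity.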